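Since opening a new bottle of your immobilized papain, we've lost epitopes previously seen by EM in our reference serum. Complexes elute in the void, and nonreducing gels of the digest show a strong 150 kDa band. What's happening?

Your new papain is most likely underdigesting. The 150 kDa band is intact IgG, which can crosslink antigen into aggregates that elute in the void. Those antibodies and their antigen never reach the fraction you image, so epitopes disappear.

I'd consider three causes, in this order:

- The new resin may have lower activity, or you may be dispensing less of it. Compare the lots' specified activities, resuspend thoroughly and pipette with a wide-bore tip. More resin or a longer digest usually compensates.
- Activation may be poor because the cysteine has oxidized or the pH is off. Make digestion buffer that day with 20 mM sodium phosphate, 10 mM EDTA and 20 mM cysteine, and wash the resin in it. Adjust to pH 7.0 after adding cysteine, since the hydrochloride is quite acidic.
- The beads may be settling. Mix end over end at 37 °C, with enough volume that the slurry really moves.

To distinguish these, digest small aliquots of spare IgG from the same species in fresh buffer, using your usual amount of new resin, twice that amount, and the old resin if any remains. Sample at 2 hours, 5 hours and overnight. If only the new resin lags, it's the bottle. If everything works, buffer or mixing was probably responsible. Remove the beads and quench with excess iodoacetamide before heating for the nonreducing gel, because residual cysteine can split IgG and make digestion look complete. Choose the shortest condition that converts the 150 kDa band to Fab and Fc at about 50 kDa.

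You can redigest your leftover material. Afterward, remove Fc and residual IgG with protein A, then collect the Fab peak by SEC before adding antigen, which also removes bivalent fragments near 100 kDa. If the resin remains weak, request a replacement or use freshly activated soluble papain.

Confirm that the reference epitopes return before resuming, and repeat any study samples digested with this bottle.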